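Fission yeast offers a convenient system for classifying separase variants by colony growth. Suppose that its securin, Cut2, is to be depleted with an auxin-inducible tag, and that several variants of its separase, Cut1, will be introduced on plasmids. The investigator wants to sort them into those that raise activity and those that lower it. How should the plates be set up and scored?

First compare extra wild-type Cut1 with empty vector, with and without auxin. Securin both assists and inhibits separase, so depletion need not leave too little activity. In W303 budding yeast at 25°C it leaves too much, which is a risk to check in fission yeast. Rescue by extra Cut1 points to a shortage, while no change leaves the direction unassigned. If extra Cut1 impairs growth only on auxin, score variants that outgrow the wild-type construct as probably less active, and poorer growers as probably more active.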